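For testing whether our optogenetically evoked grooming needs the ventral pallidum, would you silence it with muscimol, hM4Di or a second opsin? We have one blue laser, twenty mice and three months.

I'd use muscimol, which silences strongly, needs no second laser and fits your three months.

1. Prepare twelve opsin mice and eight fluorophore controls with bilateral ventral pallidum guides, checking that they clear the fibre. Allow four weeks for expression.
2. Pilot about 10 to 25 ng in 100 nl per side, infused over two minutes, and stimulate 15 minutes later.
3. Counterbalance muscimol and saline in both groups, at least 48 hours apart. Judge any surviving grooming against controls given muscimol and light, since the drug might change their response to the light itself. Measure locomotion and water spray grooming too, so you can recognise general motor suppression.
4. Confirm placement with fluorescent muscimol.

Choose hM4Di if you need cell type specificity or the cannulas won't fit, accepting less complete silencing. A second opsin is only worthwhile if timing matters, since it needs another light source and crosstalk controls.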